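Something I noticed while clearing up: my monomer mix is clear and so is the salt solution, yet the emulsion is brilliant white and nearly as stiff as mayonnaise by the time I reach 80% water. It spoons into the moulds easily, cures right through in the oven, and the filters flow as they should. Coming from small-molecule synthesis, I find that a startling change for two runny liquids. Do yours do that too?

Yes, that is just what a good high internal phase emulsion does. With a full cure and filters that flow properly, you have nothing to fix.

The whiteness comes from light scattering. Each liquid is clear by itself, but their refractive indices differ, so light changes direction slightly at every droplet surface. After meeting thousands of droplets, much of it comes back out, with all colours scattered about equally. Milk and shaving foam are white for much the same reason.

The stiffness comes from crowding. Randomly packed spheres of equal size jam at about 64% by volume, and even perfect packing only reaches 74%. At 80%, your water droplets are pressed against their neighbours, with thin films of monomer between them. To move past one another they must deform, which interfacial tension resists, so the mixture holds its shape until you push it with the spoon. Mayonnaise works the same way, with oil as the droplets. No reaction is needed for any of this. Later, in the oven, those thin films open into the windows that let your filters flow.

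You can use the texture as a free check on each batch. At the same composition, a stiffer emulsion generally means smaller droplets, so longer or faster stirring tends to give finer pores and slower flow. Keep the addition time, stirring speed and mixing time as they are, and note how a peak stands on the spoon. If a future batch is unexpectedly runny or shows free water, you will know something has changed before you fill the moulds.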